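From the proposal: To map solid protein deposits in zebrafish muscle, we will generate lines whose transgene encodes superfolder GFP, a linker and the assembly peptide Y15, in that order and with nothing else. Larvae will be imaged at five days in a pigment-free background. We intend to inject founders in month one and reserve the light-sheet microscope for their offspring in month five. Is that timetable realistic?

Reviewer's comment: Pigment would ordinarily complicate imaging at that age, but your background removes the difficulty. The schedule's weak point is that months are staked on a tiny domain functioning at the tail end of a fusion. Such domains can be sensitive to what flanks them, and selecting for the fusion's brightness says little about their activity.

You could thus raise excellent green founders, find few deposits in their offspring, and lose a generation. In cultured mammalian cells this very order assembles weakly. The cause is unknown and the support is sparse, so fish need a direct test.

Add about a month for cloning and transient injections before raising anything. Test the proposed construct beside two others, one with Y15 and a glycine linker ahead of GFP, and one with HA after the C-terminal Y15. Compare equally bright fibres, and pellet lysates against an untagged control. Retain superfolder GFP, as visible deposits seem to need some cargo oligomerization and a monomer might cluster unseen. Date the microscope booking from the end of that pilot, and raise the N-terminal version unless the results favour another.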